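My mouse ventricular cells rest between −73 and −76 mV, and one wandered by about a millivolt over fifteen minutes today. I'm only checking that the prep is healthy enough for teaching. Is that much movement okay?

Yes, that's fine. A millivolt over fifteen minutes is within ordinary electrode and recording drift, and −73 to −76 mV is a healthy resting potential for mouse ventricular cells.

If they're clearly striated rods that stay quiet until stimulated, go ahead and teach with them. During the class, move to a fresh cell if one steadily depolarises by 5 to 10 mV, starts contracting on its own or rounds up.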